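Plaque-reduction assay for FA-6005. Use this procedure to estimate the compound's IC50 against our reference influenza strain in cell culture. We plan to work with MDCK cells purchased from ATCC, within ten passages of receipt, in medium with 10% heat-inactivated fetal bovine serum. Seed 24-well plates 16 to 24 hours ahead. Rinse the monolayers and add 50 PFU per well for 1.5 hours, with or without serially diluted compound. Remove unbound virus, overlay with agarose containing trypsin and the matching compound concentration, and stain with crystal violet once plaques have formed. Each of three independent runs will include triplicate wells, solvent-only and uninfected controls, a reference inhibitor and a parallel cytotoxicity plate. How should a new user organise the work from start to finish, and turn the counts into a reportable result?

Before scheduling the runs, consider whether anything could distort the counts. Mycoplasma can alter cell health and virus growth, but it would have to affect treated and solvent wells differently to shift the IC50. With low-passage ATCC cells, that is unlikely, and your uninfected wells and reference inhibitor would help reveal trouble. Routine testing is enough.

Residual serum could inhibit the trypsin needed for plaque formation, but your rinse deals with this, provided the inoculum and overlay are serum-free. Plaques can also merge in small wells, although 50 is workable if you stop while they are still distinct.

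You can follow the procedure as planned, under your laboratory's approved containment. First titrate the stock in the same format and find a suitable compound range. Seed for confluence the next day, and prepare about eight threefold dilutions with constant solvent. Rinse twice, add virus with compound for 1.5 hours, remove the inoculum, and apply the matching overlay once it has cooled sufficiently. Treat the uninfected cytotoxicity plate for the same duration. When control plaques are clear, usually after two to three days, fix, remove the agarose, stain and count, noting any reduction in plaque size. Accept runs with intact uninfected monolayers, countable solvent wells near 50 plaques and the expected reference response. Average the triplicates and calculate inhibition as 100 × (1 − treated count/solvent count). Fit a four-parameter logistic curve against log concentration for each run, and report the geometric mean of the three IC50 values with its 95% confidence interval. Include the strain, cell line, exposure schedule, reference IC50, CC50 and selectivity index (CC50/IC50), giving the last two as lower bounds if toxicity never reaches 50%.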